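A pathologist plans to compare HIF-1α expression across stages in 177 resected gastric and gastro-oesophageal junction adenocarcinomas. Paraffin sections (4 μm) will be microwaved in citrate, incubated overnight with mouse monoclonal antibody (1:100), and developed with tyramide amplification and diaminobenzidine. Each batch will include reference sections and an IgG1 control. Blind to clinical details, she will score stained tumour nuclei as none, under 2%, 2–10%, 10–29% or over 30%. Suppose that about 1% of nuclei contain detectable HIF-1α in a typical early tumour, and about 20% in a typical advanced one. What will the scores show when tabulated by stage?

The step I would examine first is the pairing of citrate heating with tyramide. Heating exposes HIF-1α, but it can also unmask endogenous biotin in gastric glands and some carcinomas, which matters if your amplification uses streptavidin. Residual peroxidase in red cells and granulocytes will also deposit tyramide and diaminobenzidine. To erase your contrast, these would have to mark something like a tenth of the nuclei in early tumours. That is unlikely, because biotin staining is mainly cytoplasmic, blood cells are recognisable, and your IgG1 control would reveal both. Amplification may bring out a few weak nuclei, but your percentages already refer to detectable protein.

The handling before embedding also does more than preserve the tissue. Clamping vessels makes it hypoxic, cutting it open can reoxygenate it, and formalin penetrates bulky tumours slowly, so labile HIF-1α can be gained or lost. This could produce patchiness or pale centres, but it would need a large, consistent bias by stage to hide a twentyfold difference. Scoring well-fixed, viable areas should keep it modest.

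Finally, estimating percentages by eye depends on the reader, especially if brown deposit or heavy counterstain obscures nuclei. Someone could reasonably call 1% either none or 3%, and 20% either 15% or 30%. Those errors move a case into a neighbouring category, whereas confusing one nucleus in a hundred with one in five would be a gross misreading. With one blinded reader and reference sections, I would expect only some blurring.

Your table should therefore show a clear shift towards higher scores with advancing stage. Early tumours will cluster in the under 2% category, with some negative or at 2–10%, while advanced tumours will cluster at 10–29%, with some on either side. Just settle beforehand where exactly 10% and 30% belong, since the categories are ambiguous there.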